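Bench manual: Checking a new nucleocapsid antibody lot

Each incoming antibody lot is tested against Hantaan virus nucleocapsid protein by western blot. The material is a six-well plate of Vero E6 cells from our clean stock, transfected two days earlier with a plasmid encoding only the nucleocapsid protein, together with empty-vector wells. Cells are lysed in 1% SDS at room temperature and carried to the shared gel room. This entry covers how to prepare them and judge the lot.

Use ordinary SDS lysis. Unheated SDS is a concern when cells are infected with hantavirus, because infectivity can persist in the lysate. These cells make a single viral protein from a plasmid and contain no virus, so there is nothing to inactivate and no reason to change detergent or run an outgrowth test.

1. Rinse the wells with PBS, because serum proteins distort the protein measurement.
2. Scrape each well into 200 µL of 1% SDS buffer with protease inhibitors, which limit degradation.
3. Take the capped tubes to the gel room under the normal rules for recombinant material.
4. Sonicate briefly, since intact DNA makes pipetting uneven.
5. Measure protein by BCA assay, which tolerates this much SDS.
6. Heat equal amounts in reducing sample buffer at 95°C for five minutes to finish unfolding the proteins.
7. Probe duplicate blots with the old and new lots at matching concentrations, so their signals are comparable.
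8. Accept the lot if it gives a similar band near 50 kDa that is absent from the empty-vector lane.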